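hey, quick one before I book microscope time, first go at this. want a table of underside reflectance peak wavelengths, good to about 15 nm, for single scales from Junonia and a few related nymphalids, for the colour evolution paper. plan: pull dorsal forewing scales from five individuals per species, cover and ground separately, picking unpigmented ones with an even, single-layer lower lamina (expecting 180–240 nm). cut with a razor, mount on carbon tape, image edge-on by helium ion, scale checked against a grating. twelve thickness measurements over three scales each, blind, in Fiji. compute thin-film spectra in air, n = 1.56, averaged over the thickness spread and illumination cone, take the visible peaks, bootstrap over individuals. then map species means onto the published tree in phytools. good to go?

I'll start with how much thickness error your 15 nm allows. For a film in air with an index of 1.56, the relevant reflectance peak lies at about 2.08 times the thickness. Your 180–240 nm laminae would therefore peak at roughly 375–500 nm, and a thickness bias of only about 7 nm would use up the whole allowance.

Could that bias get through with everything looking fine? The grating checks magnification, but it cannot tell you whether the razor smeared the edge or whether the cut face points squarely at the beam. A 15 degree tilt foreshortens a 200 nm layer by roughly 7 nm, and scales on carbon tape readily curl or lean. Bright edges also make the boundary a matter of judgement. Blind measurement and bootstrapping would preserve any shared bias, and if scale shape affects cutting, it could masquerade as a species difference on the tree. On a first attempt, I think errors that large are quite plausible.

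The optical model worries me less. Choosing unpigmented, even, single-layer laminae removes the main objections, and you already average over illumination angles. The index varies with wavelength, but probably shifts these peaks by only several nanometres. Even so, nothing in the plan compares a calculated spectrum with real reflected light. Since your table needs wavelengths, and the underside of a detached scale is directly accessible, I see little reason to reach them through a difficult thickness measurement.

I would book a microspectrophotometer instead of the helium ion microscope, and measure reflectance from intact scales laid underside up in air, using a low-aperture objective with dark and mirror references. My one precaution is to confirm that the lamp and optics reach about 350 nm, because your thinnest laminae may peak in the ultraviolet. Keep the sampling, bootstrap and tree mapping. I am fairly confident this will meet your tolerance, whereas the sectioning route carries a real risk of missing it unnoticed.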